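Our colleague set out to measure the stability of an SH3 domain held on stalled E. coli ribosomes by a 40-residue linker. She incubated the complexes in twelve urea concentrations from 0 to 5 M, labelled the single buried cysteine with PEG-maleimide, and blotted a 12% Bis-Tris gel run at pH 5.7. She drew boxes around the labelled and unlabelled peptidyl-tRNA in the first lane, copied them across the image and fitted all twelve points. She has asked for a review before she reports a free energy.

The copied boxes are the first thing to fix. They presume that a species runs at the same height in every SDS lane, yet peptidyl-tRNA can drop lower after incubation in intermediate urea. A band that partly leaves its box changes the apparent labelled fraction and can move the fitted midpoint.

She should prepare the titration again with no PEG-maleimide and trace the peptidyl-tRNA across the gel. Once incubation is over, a portion of every sample should be digested with RNase A and run next to it. If the digests line up at the free-chain position, the displacement requires the tRNA, and she should not interpret it as proteolysis or a folding transition. If they do not, she should investigate partial digestion, proteolysis or a distorted gel. This behaviour is documented for just one protein system, and its cause is unknown, so her controls must show how far the band moves and whether it returns at high urea.

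For the measurement itself, she should confirm that the cysteine is clear of the exit tunnel, equilibrate for at least two hours at 10 °C, label for ten minutes with 2 mM PEG-maleimide and quench with excess DTT. She should then redraw the boxes for each lane and compute f = labelled/(labelled + unlabelled) from exposures in the linear range. The shift need do no harm while the species stay resolved.

The fit also needs narrowing. Ribosomes dissociate in urea even when peptidyl-tRNA survives, so points above about 3 M need independent evidence of integrity. The remaining points should be fitted to f = a + bK/(1 + K), where K = exp[m([urea] − C)/RT], a is the folded baseline, b the amplitude and C the midpoint. She should fix m at the isolated domain's value, state that assumption and report mC.

Finally, labelling and circular dichroism should agree for the isolated domain, and a complex with a very long linker should approach the same stability.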